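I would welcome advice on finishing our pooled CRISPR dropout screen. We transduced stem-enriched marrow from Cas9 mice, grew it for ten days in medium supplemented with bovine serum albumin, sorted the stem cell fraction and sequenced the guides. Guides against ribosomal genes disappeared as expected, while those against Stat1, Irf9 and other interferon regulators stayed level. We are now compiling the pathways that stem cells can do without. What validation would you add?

Hold the interferon regulators off that list until you have screened them in polyvinyl alcohol (PVA) medium. Albumin cultures fill with differentiating cells that release inflammatory cytokines, and these may supply by other routes the support that basal interferon signaling normally gives. Deeper sequencing or stronger editing would leave that environment intact. Your ribosomal controls cannot reveal the problem, because those genes are needed everywhere.

1. Build a small library containing the interferon guides, essential-gene guides and neutral controls.
2. Split each transduced donor pool between your present medium and F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
3. Confirm that PVA gives fewer lineage-positive cells and less CCL5, IL-1β and IFN-β.
4. Calculate each guide's log fold change in sorted stem cells relative to neutral guides. Subtract the albumin value from the PVA value within donors. Consistently negative differences point to a hidden dependency.

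Masking is not established for these knockouts, so retest hits individually using absolute counts. Label every conclusion with its medium, and transplant before claiming altered function.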